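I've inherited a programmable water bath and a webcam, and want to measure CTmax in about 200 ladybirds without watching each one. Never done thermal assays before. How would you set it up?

I'd film about 20 ladybirds per run in individual vials, then score the videos afterwards. Ten runs should take three or four days.

Use small, watertight glass vials, clipped horizontally to a weighted white rack and fully submerged in circulating water. Put a logging thermocouple in a spare vial, because the air inside lags behind the bath. Fix the webcam overhead, lock its focus and exposure, and light from the side to avoid glare. Fill the bath the day before to reduce bubbles.

Hold at 25 °C for ten minutes, then ramp at 0.25 °C per minute to 50 °C, first checking that the bath can keep up. Start the video and logger together. Keep the rate, feeding and holding temperature consistent, since all affect CTmax, and spread comparison groups across runs.

Define CTmax as the vial temperature at each beetle's last movement. Ladybirds sit still and play dead, so find it by scrubbing backwards from the end. At a minute or two each, that is probably quicker than learning tracking software. For larger studies, automate it with frame differencing and check 20 by eye. In that case, set the noise threshold from a dead beetle filmed through the whole ramp, since a bubble counted as movement after coma inflates CTmax.

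Pilot with five beetles to confirm that you can see legs twitch and that all stop well before the ramp ends. This endpoint is usually lethal, so if you need survivors, test loss of righting by hand instead.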